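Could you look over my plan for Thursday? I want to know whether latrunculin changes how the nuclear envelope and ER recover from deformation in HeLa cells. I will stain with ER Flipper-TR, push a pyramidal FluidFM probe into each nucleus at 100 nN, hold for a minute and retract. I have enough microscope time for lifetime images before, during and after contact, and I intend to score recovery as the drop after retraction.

That score would count a probable second stress as failed recovery. Pulling out a pyramid tends to raise envelope and ER lifetimes above their indented values. Switch to a sharpened cylinder with a 1 µm aperture and 50° bevel. It avoids this rise, loads more locally and can expose actin effects that pyramids mask. Fix hold time and retraction speed, then subtract the last in-contact lifetime from the first retracted one in each region. The evidence comes from one cell line, so pilot this alongside untouched and continuously indented cells.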